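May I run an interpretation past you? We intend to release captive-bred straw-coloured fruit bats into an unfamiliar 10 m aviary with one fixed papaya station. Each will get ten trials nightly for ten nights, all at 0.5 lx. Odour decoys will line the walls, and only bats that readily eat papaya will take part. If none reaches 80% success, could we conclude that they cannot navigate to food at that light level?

A referee might question the reward, but you are selecting bats that like it. The weakness I see is that acquiring the task and carrying it out are tested together. Acquisition can demand better information, so failure doesn't tell you which broke down.

Egyptian fruit bats illustrate this: newcomers may not learn a perch in very dim light, whereas bats taught in brighter light can reach it there, probably from visual memory. I can only suspect the same of your species, but you could be underestimating what it does on familiar ground.

Before making that claim, train a group at about 28 lx until each scores 80% on two consecutive nights. Leave the station in place and retrain at 0.5 lx. If they regain criterion, they can navigate at that level, and your tests should use bats that first learned the location in the light.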